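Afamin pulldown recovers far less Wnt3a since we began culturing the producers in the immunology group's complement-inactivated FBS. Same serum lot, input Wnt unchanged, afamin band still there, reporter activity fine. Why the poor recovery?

Most likely the heat inactivation, usually 56 °C for 30 minutes, damaged the serum afamin's ability to carry Wnt3a. More Wnt then sits in large assemblies with itself, and perhaps with serum components such as lipoproteins. These are common even in unheated serum and appear to stay active, so input and reporter activity can hold steady while less Wnt comes down with afamin. An afamin band doesn't show that the protein can still bind. Alternatively, heat-induced aggregates may be hindering capture.

Compare beads and flow-through. Normal afamin capture with Wnt left unbound points to loss of the complex. If afamin capture has dropped too, spin and filter the medium and use more beads.

The loss may vary with lot and heating time, so confirm by growing producers side by side in unheated serum, heated serum and heated serum plus purified afamin, which should restore recovery. I'd then return to unheated FBS, which these cells are unlikely to mind. If you must use heated serum, add purified afamin during conditioning or coexpress tagged afamin.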